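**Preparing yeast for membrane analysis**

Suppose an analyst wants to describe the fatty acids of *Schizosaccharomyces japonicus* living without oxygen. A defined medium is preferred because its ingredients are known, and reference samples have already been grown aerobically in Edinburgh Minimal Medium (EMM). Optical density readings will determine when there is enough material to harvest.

The usual approach is to move an aerobic inoculum into the chamber and harvest once turbidity rises. Yet those cells still contain sterols and unsaturated fatty acids made in air. The reserves distort the analysis and permit a few divisions even where lasting growth is impossible.

*S. japonicus* can dispense with added sterols because it uses hopanoids, and at 37 °C it can grow about as fast in anoxic EMM as in air. Experience with EMM nevertheless varies among laboratories. No cause, including temperature, has been established.

Verify the medium locally before collecting samples. Take a preculture to the end of exponential phase in oxygen-purged EMM, subculture it, and measure growth in the chamber and at the temperature planned for the harvest. Treat yeast extract with supplements (YES) likewise, and run both media in air. If anaerobic EMM alone fails, replace it. Buffered, supplemented yeast nitrogen base is a tested substitute that remains defined, while YES serves where rich medium is acceptable. Neither requires ergosterol or Tween 80. Grow the aerobic references in whichever medium is adopted.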